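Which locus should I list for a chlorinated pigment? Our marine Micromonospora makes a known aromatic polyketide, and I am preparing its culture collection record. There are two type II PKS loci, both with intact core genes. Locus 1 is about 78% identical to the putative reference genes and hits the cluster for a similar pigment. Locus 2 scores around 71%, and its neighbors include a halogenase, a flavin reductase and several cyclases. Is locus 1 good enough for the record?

I would start with locus 2, for both the backbone and the chlorination. Identities in the seventies mostly tell you about family history. A cluster can win every core comparison, resemble a related pigment's cluster, and still make something else. The chlorine is a more discriminating clue.

Run tblastn against your entire assembly with characterized halogenases that act on aromatic polyketides. Check that the convincing hit is complete, lies beside locus 2's minimal PKS, and has no counterpart at locus 1. If so, list locus 2 as the putative source of the whole pigment. Don't keep locus 1 as a backbone supplier, because locus 2 already has that machinery. If both carry suitable halogenases and nothing else separates them, write "unresolved."

This approach has had mixed results across laboratories, so test it before dropping "putative." See which locus is expressed when pigment appears, disrupt its chain length factor gene, and restore the gene on a vector. The pigment should vanish and then come back.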